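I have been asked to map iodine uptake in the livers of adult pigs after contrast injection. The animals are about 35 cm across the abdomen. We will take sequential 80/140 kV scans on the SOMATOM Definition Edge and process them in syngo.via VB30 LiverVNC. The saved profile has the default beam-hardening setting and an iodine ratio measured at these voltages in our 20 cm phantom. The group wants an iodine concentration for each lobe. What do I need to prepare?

The 20 cm calibration and the 35 cm animal make me pause, because I know of a case where that pairing goes wrong. When LiverVNC is used to measure calcium at abdomen size, its default iodine beam-hardening correction overcorrects. In sequential scans it leaves calcium in the subtracted image, and concentration reads roughly a fifth too low. For that job I would switch the correction off and measure a calcium ratio at body size.

But my material is iodine. The correction takes a head-sized ratio and adjusts it for size in the way iodine requires, which is just what these pigs need. Split-filter scans could still be off by tens of HU, but mine are sequential. The saved profile fits the job.

My steps will be these:

1. I will confirm that the ratio in the profile matches our calibration record. It should be the slope of 80 kV HU against 140 kV HU across iodine concentrations in the 20 cm phantom.
2. I will leave the iodine beam-hardening correction on. I will not enter a ratio from a body phantom, because the software already allows for size and would then count it twice.
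3. I will centre each pig and acquire both energies during a ventilator pause, with the same delay after injection for every animal.
4. I will check that the two images line up, since movement between sequential acquisitions spoils the decomposition.
5. I will run LiverVNC to produce the iodine map and the virtual non-contrast image.
6. I will place regions in each lobe, away from large vessels and ribs, and record the mean iodine concentration along with the settings.

No new calibration is needed. I will book the scanner and use the profile as it stands.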